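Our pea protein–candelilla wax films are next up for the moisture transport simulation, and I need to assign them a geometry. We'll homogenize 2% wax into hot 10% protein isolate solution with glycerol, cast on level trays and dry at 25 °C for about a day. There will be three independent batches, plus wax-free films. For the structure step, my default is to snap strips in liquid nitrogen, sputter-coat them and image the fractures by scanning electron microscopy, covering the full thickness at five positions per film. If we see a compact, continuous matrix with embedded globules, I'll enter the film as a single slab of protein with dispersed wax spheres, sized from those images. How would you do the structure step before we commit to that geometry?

Fracture microscopy reveals a dispersed phase well when that phase has a recognizable shape and stays where it was mixed. Both conditions need examining here, because the image shows topography and the simulation needs the location of the wax.

Freezing should limit smearing during fracture, and five full-thickness positions across three batches should expose gross layering. Identity is harder. Pea isolate can retain rounded, undissolved particles and form aggregates on heating, so a compact matrix with globules could appear without any wax. Your wax-free films will show whether this happens, but cannot identify individual globules if both kinds are present.

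The wax may also move. It solidifies early in cooling, which limits coalescence, but the particles remain buoyant until the matrix sets. Assuming a density difference of 50 kg/m³ and a viscosity twenty times that of water, a particle 10 µm across rises about 0.5 mm per hour, enough to cross a wet layer a few millimeters deep during drying. Fine droplets or early gelation would largely prevent this, but neither is established.

Would the planned images catch it? A thick cream layer should show, but a thin, wax-rich skin could pass for the fracture edge while globules remained visible below. That film would meet your acceptance criterion. Because wax is far less permeable than glycerol-plasticized protein, even a thin layer could dominate moisture resistance if continuous, and a single slab would then be the wrong model.

I would therefore keep the electron microscopy but add confocal Raman mapping before assigning the geometry. For each batch, map an uncoated cross-section and both faces, keeping track of the air and tray sides and using pure wax and the wax-free films as spectral references. Comparing the faces can reveal enrichment too thin to resolve in section. Enter a single slab only if the globules prove to be wax and are evenly distributed with no enriched face. Otherwise, enter the layers or gradient that the maps show.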